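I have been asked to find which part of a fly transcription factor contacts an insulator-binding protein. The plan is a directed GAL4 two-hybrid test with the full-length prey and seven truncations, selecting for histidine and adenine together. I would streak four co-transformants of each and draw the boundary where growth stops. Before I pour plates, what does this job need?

My boundary will rest on the truncations that fail, so the negatives need the most care. A real pair can respond in just a few colonies: BEAF-32B with Pbro does so in about 5–10% under this selection. If my proteins behave similarly, four streaks will mislead me. The chance that all fail is (1 − p)^n, or about two in three for p = 0.10 and n = 4.

I need about 100 separate colonies of the full-length pair on reporter plates, with as many of each empty-vector control. Pooling would erase the count. I will compare responders with background by Fisher's exact test, adding colonies if a small excess misses significance.

If only a minority responds above background, I will first try counting responders among 50–100 colonies per truncation, without treating the percentages as affinities. Rare positives will need a fresh transformation and a pull-down. Zero in 100 will go down as "not detected", with a 95% upper bound near 3%.

The truncations can wait until I have counted the full-length pair.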